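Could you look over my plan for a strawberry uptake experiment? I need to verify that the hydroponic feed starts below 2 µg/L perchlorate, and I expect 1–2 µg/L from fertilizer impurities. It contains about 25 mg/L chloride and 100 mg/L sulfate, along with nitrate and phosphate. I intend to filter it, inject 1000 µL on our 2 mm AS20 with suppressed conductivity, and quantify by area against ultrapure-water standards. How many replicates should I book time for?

Book triplicates of three solutions: plain feed, feed spiked with 2 µg/L perchlorate, and a 2 µg/L standard. Extra replicates of plain feed could all agree and all be low. On your setup, the matrix of ordinary drinking water can cost 30–45% of the area near 1 µg/L. Other labs' experience is mixed and the size for plant feed isn't established, so you need your own figure.

1. At 1000 µL, calculate recovery (%) as 100 × (spiked feed − plain feed) / standard, using mean areas. If you get 85–115%, proceed uncorrected.
2. If you don't, first try 500 µL, which still quantifies down to about 1.5 µg/L. Recalibrate and repeat the spike.
3. If recovery stays poor, try a barium/silver/hydrogen cartridge, treating a blank, a standard and spiked feed identically, and recalculate.
4. If that also fails, use heart-cutting or mass spectrometric detection.

Start the plants once the feed reads below 2 µg/L by a method that is calibrated across that level and recovers 85–115% there.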